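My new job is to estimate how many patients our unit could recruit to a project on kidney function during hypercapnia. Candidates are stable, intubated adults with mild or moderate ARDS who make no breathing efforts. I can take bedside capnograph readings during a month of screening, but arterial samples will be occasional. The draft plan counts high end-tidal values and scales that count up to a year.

That forecast would be too low, because ordinary end-tidal readings miss arterial PCO2 by roughly 10 mm Hg in ARDS. The gap is not fixed dilution, and I can remove it on average. With clinical approval, I will hold end-inspiration for 10 seconds and read the end of the first 4-second exhalation, expecting 1–2 above arterial with a standard deviation near 3. I will count readings above 48, knowing that this misses about a quarter of cases and includes some false positives. Evidence is thin, so I will check against pre-hold gases.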